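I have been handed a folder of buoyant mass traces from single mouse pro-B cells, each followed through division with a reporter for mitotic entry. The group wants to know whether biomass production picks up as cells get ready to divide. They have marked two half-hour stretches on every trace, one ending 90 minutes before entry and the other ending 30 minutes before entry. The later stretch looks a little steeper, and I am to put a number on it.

First I check where the windows sit relative to mitotic entry. After entry, cells swell and incoming solutes can pass for biosynthesis, so I would need new traces with swelling inhibited and proof that translation was unaffected. Both of these windows close at least half an hour before entry, when that swelling has yet to begin. The existing traces will do. I will divide each slope by its window's mean mass, take the later-to-earlier ratio for each cell, and report the average and its uncertainty as the change in net biosynthesis.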